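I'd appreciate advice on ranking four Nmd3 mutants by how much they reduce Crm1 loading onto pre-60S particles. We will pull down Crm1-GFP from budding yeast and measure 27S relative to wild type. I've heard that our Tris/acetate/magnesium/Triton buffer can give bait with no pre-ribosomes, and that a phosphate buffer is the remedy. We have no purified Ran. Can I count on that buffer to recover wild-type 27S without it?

Yes. Yeast Crm1-GFP recovers 27S and 20S without extra Ran in the full recipe: 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM orthovanadate, protease inhibitors and 0.2% NP-40 Alternative. Your present buffer can yield neither, making wild type look as defective as any mutant.

Run wild-type tagged and untagged extracts through both buffers, checking the two RNAs at matched bait yield. If Triton gives only bait and phosphate enriches the cargoes, rank your mutants in phosphate.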